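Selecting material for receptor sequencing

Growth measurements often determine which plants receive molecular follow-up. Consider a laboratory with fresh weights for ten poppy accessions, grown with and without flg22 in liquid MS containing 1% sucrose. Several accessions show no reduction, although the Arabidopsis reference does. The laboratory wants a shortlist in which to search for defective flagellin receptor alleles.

The shortlist requires a second assay, because 1% sucrose can make responsive poppies appear insensitive. Arabidopsis remains responsive in that medium and cannot reveal the problem. Retest each accession with peptide and water at 0% and 1% sucrose, matching MS strength and medium replacement. This comparison matters because support for the sugar effect is still limited. Compare treated and mock weights within each medium, and drop accessions that are reproducibly inhibited without sucrose. Check the remainder for a reactive oxygen burst before investing in receptor sequencing.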